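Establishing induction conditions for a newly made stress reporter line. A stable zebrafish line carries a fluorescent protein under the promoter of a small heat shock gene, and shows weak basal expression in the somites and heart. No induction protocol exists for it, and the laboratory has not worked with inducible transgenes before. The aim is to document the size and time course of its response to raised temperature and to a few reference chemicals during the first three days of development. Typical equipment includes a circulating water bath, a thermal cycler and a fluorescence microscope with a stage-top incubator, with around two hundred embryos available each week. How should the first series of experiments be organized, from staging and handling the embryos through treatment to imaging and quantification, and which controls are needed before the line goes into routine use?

Establish the heat response first, then use it as the positive control for the chemicals. Outcross one carrier line to wild type, checking for about 50% transmission, and raise timed clutches at 28.5 °C. Two hundred embryos will give about a hundred carriers. Sort by basal fluorescence several hours before treatment, preferably without tricaine, and keep embryos unanesthetized during heating and chemical exposure, including on the microscope stage. Mild heat and cholinesterase inhibitors appear to induce the hspb11 reporter through muscle activity, so tricaine can abolish its response. Other small heat shock promoters may or may not share this.

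In week one, compare 28.5, 37, 38 and 39 °C for 30 or 60 minutes at about 30 hpf, with 12 carriers per group. Transfer them into prewarmed medium in the water bath, measuring temperature in a dummy tube. The cycler is convenient for finer gradients, with one embryo per 100 µl. Image 6 and 24 hours later, and choose the mildest treatment giving uniform induction and normal morphology.

In week two, apply it at 24, 48 and 72 hpf. Keep embryos in individual wells and image beforehand and at 2, 4, 8 and 24 hours, anesthetizing briefly in 160 mg/L buffered tricaine. Wash it out and confirm that movement has returned before heating. Include a group imaged only at the end to reveal handling effects, and check any stage-top time-lapse against it.

In weeks three and four, expose embryos from 24 to 48 hpf to five concentrations of each chemical in threefold steps, after finding the sublethal range. Cadmium chloride, sodium arsenite and a cholinesterase inhibitor such as azinphos-methyl cover different stresses. Dechorionate consistently and keep DMSO at or below 0.1%.

Image laterally with fixed settings that leave the brightest embryos unsaturated. Outline the trunk in brightfield, measure the heart separately, and express background-subtracted intensity relative to age-matched controls. Every run needs sham-handled carriers, vehicle controls, a standard heat shock and treated nontransgenic siblings for autofluorescence.

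Before routine use, compare heated and unheated carriers with and without tricaine during treatment, using 20 to 25 per group. Loss of induction in tricaine suggests that your line depends on activity too. Repeat the chosen conditions in three independent clutches and confirm by qPCR or in situ that the reporter follows the endogenous gene. Sample RNA within the first few hours too, because fluorescence lags transcription and persists long after it stops.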